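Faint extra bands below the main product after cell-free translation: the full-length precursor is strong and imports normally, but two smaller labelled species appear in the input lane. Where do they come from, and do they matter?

They are most likely products of initiation at internal methionines, which is common in reticulocyte lysate, and they rarely matter. Lacking all or part of an N-terminal presequence, they usually don't import. Premature termination or degraded RNA can also give shorter products, and these may import because they keep the presequence.

- Check whether the sizes fit downstream methionines in your sequence.
- Run input beside the import lanes, since a band at the mature size could be mistaken for processed protein.
- Confirm that the bands disappear with proteinase K in the sample without membrane potential.

If they do, carry on, quantifying protected mature protein against full-length input only. Should one overlap the mature band, improving the Kozak context of the first AUG or mutating the offending methionine usually helps.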